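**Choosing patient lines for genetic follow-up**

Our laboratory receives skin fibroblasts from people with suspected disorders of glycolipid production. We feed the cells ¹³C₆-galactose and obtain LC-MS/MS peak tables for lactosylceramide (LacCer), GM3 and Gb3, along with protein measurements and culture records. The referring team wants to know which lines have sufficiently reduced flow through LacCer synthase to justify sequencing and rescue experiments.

1. **Check the medium before ranking anything.** Use runs from unstarved cells given 2.5 mM tracer in 25 mM glucose. Cutting glucose to limit dilution reportedly depresses labeling substantially, probably by slowing synthesis, and could make a line look deficient.
2. **Count both labeled forms.** Add M+6 and M+12 for LacCer and GM3, and include M+18 as well for Gb3. Label reaches UDP-glucose by epimerization, so M+6 alone understates labeled LacCer and GM3 at least threefold.
3. **Combine the three lipids.** LacCer is consumed to form the others, so sum their labeled amounts after normalizing to internal standards and protein.
4. **Compare against several healthy lines.** Normal rates vary, and this readout is relative. Match harvest times between 7 and 38 hours.
5. **Confirm consistently low lines before referral.** A ³H-sphingosine pulse lasting one to two hours provides independent evidence.
6. **Pilot any medium change.** The glucose recommendation has only slender, qualitative support. Test 0, 5 and 25 mM for 24 hours at one tracer concentration, examining labeled amount and fraction because they can disagree.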